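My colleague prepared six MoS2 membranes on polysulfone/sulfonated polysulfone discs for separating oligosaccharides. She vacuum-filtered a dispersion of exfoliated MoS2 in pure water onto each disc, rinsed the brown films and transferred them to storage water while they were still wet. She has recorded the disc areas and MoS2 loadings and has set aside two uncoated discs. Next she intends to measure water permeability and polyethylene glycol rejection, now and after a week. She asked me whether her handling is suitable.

Her handling is suitable, and she should keep the membranes wet.

Going directly into water can be a problem for coatings assembled by alternate dipping in a polycation and MoS2. Electrostatic attraction may not hold those fresh layers on this support, so they are dried at 60 °C for 10 minutes before immersion to keep them from peeling. Her films, however, were vacuum-filtered from MoS2 alone. They have no polycation layers and nothing to hold the sheets apart once the water leaves. Drying would restack them irreversibly and narrow the channels she wants to use.

She can proceed in the ordinary way.

1. Keep each disc submerged until it is needed, and mount it without letting the surface dry.
2. Filter pure water at a fixed pressure and temperature until the flow is steady.
3. Collect permeate for a timed interval. Calculate permeability as volume/(area × time × pressure), using liters, square meters of exposed membrane, hours and bar.
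4. Measure the uncoated discs in the same way, also without drying, to see how much resistance comes from the support.
5. Switch to a stirred polyethylene glycol feed and wait for the permeate concentration to level off, since early adsorption can resemble rejection. Calculate rejection as 1 − (permeate concentration/feed concentration).
6. Rinse the discs, return them to water and repeat both measurements after a week under the same conditions.

She should report permeability and rejection together for each disc, because fast flow alone cannot distinguish open channels from a defect. If rejection exceeds that of the uncoated discs and both measurements hold steady over the week, she can move on to her oligosaccharide feeds with the preparation unchanged.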